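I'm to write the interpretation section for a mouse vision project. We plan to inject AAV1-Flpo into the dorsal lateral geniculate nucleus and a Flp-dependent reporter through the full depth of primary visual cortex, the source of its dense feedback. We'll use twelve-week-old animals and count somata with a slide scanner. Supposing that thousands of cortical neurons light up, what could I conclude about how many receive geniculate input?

That total would be the sum of two contributions that look identical. I can't recover either term from a sum, and dividing it according to the size of each supply line assumes that both work equally well.

Here the terms are virus crossing forward from geniculate terminals and virus carried back along cortical axons. Calling everything a recipient could inflate my count. Calling it all retrograde because the feedback is so dense could bury a real result.

The second error is a live possibility. In rat external globus pallidus, AAV1-Flpo at 7 × 10^12 vg/mL apparently labels mostly striatal recipients, although the opposing projection is massive. With no known cause and mixed results from other labs, I can't carry that over without checking.

So I need to know where the cells sit. I'll request one group with anterogradely labeled geniculate terminals and another with FluoroGold at the same site, at least four days before perfusion. I expect terminals to be rich in layer 4 and backfilled cells to occupy layer 6. A constitutive reporter in the same capsid should tell me whether both layers can express.

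For each mouse, I'll count equal areas of those layers within the reporter's spread. If the viral distribution resembles FluoroGold's, I'll suspect retrograde transport. If it leans strongly toward the terminals, I'll write "putative geniculate recipients", leaving proof for individual cells to optogenetic recording.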